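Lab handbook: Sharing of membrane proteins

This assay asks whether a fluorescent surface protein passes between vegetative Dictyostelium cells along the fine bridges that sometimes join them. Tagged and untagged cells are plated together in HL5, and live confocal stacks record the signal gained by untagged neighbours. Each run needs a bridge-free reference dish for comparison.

1. Keep the reference dish in 50 µM cytochalasin D, allowing 20–60 minutes at 22 °C. Never substitute latrunculins: 10 µM B multiplies Dictyostelium bridges roughly 25-fold, and bridges also form in 5 µM A.
2. Include DMSO-matched dishes containing vehicle, 10 µM latrunculin B, and both drugs, because supporting evidence is limited. Live stacks should show abundant bridges with latrunculin alone and essentially none with cytochalasin.
3. Subtract the reference signal from the vehicle signal. Record this as cytochalasin-sensitive transfer, because engulfment and motility can also decline.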